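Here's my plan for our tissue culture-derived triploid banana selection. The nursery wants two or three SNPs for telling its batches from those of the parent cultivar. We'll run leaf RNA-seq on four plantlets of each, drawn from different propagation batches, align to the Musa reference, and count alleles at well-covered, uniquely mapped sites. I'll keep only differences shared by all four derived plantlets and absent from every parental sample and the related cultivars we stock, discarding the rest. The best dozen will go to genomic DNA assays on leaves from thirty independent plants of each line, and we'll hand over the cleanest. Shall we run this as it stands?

A new mutation in a triploid will usually sit on one of three copies, so I would expect it in about a third of the reads. Counting alleles directly at well-covered sites should reveal that, and unique mapping limits confusion between duplicated genes. RNA-seq will miss mutations in silent or noncoding regions, which could leave a short list, but you need only two or three markers and they need not cause the selected trait.

RNA can also suggest differences that are absent from the genome, through editing or because the parent carries an allele without expressing it. Those could survive your first filter, but they would fail the genomic DNA assays, costing you a few candidates without misleading the nursery.

Then there is propagation itself. Banana shoots from tissue culture can be chimeric, so a mutation may pass into some descendants and disappear from others. Requiring it in four plantlets from different batches favors variants that are stably transmitted, and thirty independent plants provide a much stronger second test. A marker missing from a tenth of the line would show at least one failure about 96% of the time. Even a mutation confined to one stable cell layer could serve, since you discover and validate it in leaves. Discarding the patchy variants loses information about the line's history, but those would be poor identifiers anyway.

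Finally, a variant already circulating in the parent cultivar might escape four parental samples, but the thirty parental plants should expose it if it is common. Rare exceptions matter little when the job is distinguishing batches with several markers.

I see no reason to change the design, so go ahead. The number of candidates is uncertain, but I would be quite confident in using those that pass your DNA validation to identify nursery batches from leaf samples.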